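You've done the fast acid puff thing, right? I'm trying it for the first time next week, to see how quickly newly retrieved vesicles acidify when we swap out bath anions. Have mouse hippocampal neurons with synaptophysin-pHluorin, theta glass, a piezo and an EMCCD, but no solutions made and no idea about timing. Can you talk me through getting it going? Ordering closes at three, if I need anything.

I haven't done it myself, but the approach is to quench surface pHluorin just after stimulation, then watch the protected, newly retrieved vesicles dim as they acidify.

Before three, check you have MES, HEPES, sodium and potassium gluconate, calcium and magnesium gluconate, ammonium chloride, CNQX, AP5, bafilomycin, fluorescein and spare theta glass. Get sodium methanesulfonate as a second substitute because it binds less calcium and doesn't buffer protons.

Make saline containing, in mM, 136 NaCl, 2.5 KCl, 2 calcium chloride, 1.3 magnesium chloride, 10 glucose and 10 HEPES at pH 7.4, plus 10 µM CNQX and 50 µM AP5. For acid, replace HEPES with MES at pH 5.5. Make both versions for each anion, matching osmolality and free calcium. Avoid acetate, which enters cells.

Pull the theta glass to a 150 to 300 µm tip, position it about 100 to 200 µm from the boutons, and start near 0.1 to 0.2 ml per minute per barrel with the bath flowing. Test with fluorescein, aiming for exchange within one frame.

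Image at 5 to 10 Hz. Give a resting acid pulse to establish the floor, allow recovery, then stimulate at 20 Hz for 5 seconds. About 2 to 5 seconds later, apply acid for 15 to 20 seconds. Subtract the resting pulse and fit the decay with a free plateau, averaging boutons within each coverslip. Expect a time constant of a few seconds, though estimates vary and temperature matters. Lengthen the pulse if the decay hasn't flattened.

Run control, substitute and washout, with about five minutes between trials. Have the new anion present before stimulating, since vesicles capture the bath as they form. Finish with 50 mM ammonium chloride replacing equimolar NaCl.

In low chloride, glutamatergic vesicles acidify more slowly, and trapped buffer can limit how far they get, even with HEPES matched. If gluconate leaves a plateau, try 5 mM HEPES and, separately, methanesulfonate. Attribute to chloride only what persists.

If the protected signal is tiny, lengthen the train or average repeats. If the resting floor keeps falling, shorten the acid exposure and check bleaching. Bafilomycin should abolish the decay, but run that control last, with separate tubing, because it sticks.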